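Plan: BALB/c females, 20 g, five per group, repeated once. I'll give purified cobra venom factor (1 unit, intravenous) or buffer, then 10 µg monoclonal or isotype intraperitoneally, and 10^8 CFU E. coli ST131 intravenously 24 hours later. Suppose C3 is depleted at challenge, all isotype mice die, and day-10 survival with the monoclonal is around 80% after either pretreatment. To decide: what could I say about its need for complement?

Survival reports whether mice withstand the acute challenge, whatever the mechanism. If protection needed complement, depleted mice given the monoclonal should die like the isotype controls.

Cobra venom factor could add deaths of its own, but that would mimic lost protection, and survival is 80% with or without it. Nor does it protect appreciably by itself, since the depleted isotype mice all die.

Remaining complement could hide a requirement. C3 returns over several days, but a challenge of 10^8 CFU is generally decided within the first day or two, while levels are still low. Trace C3 would have to support as much protection as the full supply, which is possible but unlikely with marked depletion. C1q and C4 are largely spared, so their roles remain untested.

The supported conclusion is that the monoclonal protects in this model without needing an intact C3-dependent complement system, making complement lysis and C3 opsonization unlikely to be essential. With ten mice per group at one antibody dose, a partial contribution could be missed, and it might matter at lower doses. The result does not identify the alternative mechanism, such as Fc receptor-mediated clearance or endotoxin neutralization.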